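A hasty reader of an interferon-alpha stain might decide that sooty mangabey blood cells barely respond to inactivated virus. In fact they respond quickly and stop sooner than rhesus macaque cells. The stain detects only protein trapped after secretion is blocked, so a late block misses most of their output.

Any effect that subsides can look absent if observation starts after it has passed.

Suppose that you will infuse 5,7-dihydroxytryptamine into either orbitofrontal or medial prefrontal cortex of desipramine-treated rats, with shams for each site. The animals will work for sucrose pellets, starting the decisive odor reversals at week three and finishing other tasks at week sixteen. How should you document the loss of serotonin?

These brains become available months after the period of interest, leaving time for the effect to subside. Depletion corresponds to the interferon burst, and dissection to the secretion block. Both regions lose about 80–90% of their serotonin at three weeks. By about three months, orbitofrontal levels can recover completely, while medial prefrontal levels recover only partly. A terminal assay would suggest that just one surgery worked.

An immunologist can simply block earlier, but earlier dissection would end your behavioral study, so you need additional rats.

1. Prepare a separate verification cohort for each site, with identical infusions and its own shams.
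2. Power it on the early deficit. With an SD of 30 percentage points, an 80-point difference needs about four rats per group, plus spares.
3. Collect it at week three, as reversals begin, and compare raw serotonin concentrations with shams.
4. Expect near-sham orbitofrontal serotonin at week sixteen. Report it as recovery, and keep those rats in the behavioral analysis.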